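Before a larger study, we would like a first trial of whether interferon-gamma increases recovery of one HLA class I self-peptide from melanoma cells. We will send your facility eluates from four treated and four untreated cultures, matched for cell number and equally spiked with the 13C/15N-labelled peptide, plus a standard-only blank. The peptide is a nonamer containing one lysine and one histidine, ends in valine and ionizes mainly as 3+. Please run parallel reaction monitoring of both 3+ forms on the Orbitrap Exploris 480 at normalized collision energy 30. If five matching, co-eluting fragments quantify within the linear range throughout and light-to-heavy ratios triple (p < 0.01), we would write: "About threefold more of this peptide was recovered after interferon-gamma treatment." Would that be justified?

The proposed sentence concerns the amount of one peptide recovered from matched numbers of cells. With equal spikes, a threefold rise in that amount would triple the light-to-heavy ratio. The issue is whether anything else could plausibly do so under the stated conditions.

Unlabelled peptide contaminating the standard could mimic the endogenous signal. However, the standard-only blank would reveal it, and equal spikes would add the same amount to both groups. Such a background would shrink the fold change and could not create it.

The triple charge narrows the precursor separation. A labelled valine, for example, adds about 6 Da, or only 2 m/z, so a wide isolation window could admit both forms, and fragments lacking the label would then be shared. Leakage of heavy signal into the light channel would again be a constant addition visible in the blank. Leakage of light signal into the heavy channel would inflate the denominator most in treated samples. Both effects would compress a real increase.

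Fragmentation could be uneven, since the lysine and histidine influence where the charges reside, and a valine terminus may give a weak y-ion series. Collision energy 30 may therefore not be optimal. Yet the isotopic forms fragment alike, and the stated outcome already includes five quantifiable fragments within the linear range in every sample. Poor fragmentation could prevent that outcome but could not account for it.

Interferon-gamma is expected to change the rest of the eluate, which could alter ion suppression or the charge-state distribution. The co-eluting light and heavy forms experience those changes together, so they cancel in the ratio, as do losses after spiking. An induced, unrelated peptide would have to match the precursor mass, retention time and five-fragment pattern of the standard, which is very unlikely.

Finally, the increase might reflect more HLA molecules, more source protein, altered processing or better capture before spiking. These would matter for a claim about selective presentation or surface copy number, but each still means that more peptide was recovered. Four cultures per group with p < 0.01 adequately support that limited claim in a first trial.

The sentence would be justified as written if those results are obtained, and the run should proceed as planned.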